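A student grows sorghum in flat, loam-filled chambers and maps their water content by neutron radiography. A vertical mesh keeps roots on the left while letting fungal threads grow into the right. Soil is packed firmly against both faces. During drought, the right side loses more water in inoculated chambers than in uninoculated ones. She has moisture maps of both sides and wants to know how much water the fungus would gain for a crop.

**1. Why is the usual subtraction of control water loss from inoculated water loss unreliable here?**

It assumes that controls behave like continuous soil. Even firmly packed loam can lose contact with mesh as it dries, creating a partial air gap. Hyphae crossing it may only recover water that would otherwise have flowed unaided. Imaging does not remove this problem.

**2. Which baselines does she need?**

She should pack replicate fungus-free cores, 5 cm tall, at chamber density, half with mesh at mid-height. After saturation, they dry from above while she weighs them and logs tensiometers 1.25 cm above and below the middle. A larger potential difference with mesh at similar flux reveals a barrier.

**3. How should she then read her maps?**

A retention curve converts left-side moisture to potential. Taking that as the upper reading, she converts the corresponding lower readings into right-side moisture predictions, allowing for uncertainty, distance and drying rate. If controls match the mesh prediction and inoculated chambers match the no-mesh prediction, bridging is a sufficient explanation, although it remains an inference.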